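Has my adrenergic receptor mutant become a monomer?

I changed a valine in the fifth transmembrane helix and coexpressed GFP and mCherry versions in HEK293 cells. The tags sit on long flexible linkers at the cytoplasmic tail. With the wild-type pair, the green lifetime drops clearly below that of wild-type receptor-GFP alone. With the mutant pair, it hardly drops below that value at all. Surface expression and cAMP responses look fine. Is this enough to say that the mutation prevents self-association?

Calling it a monomer could mistake a longer-lived donor for missing FRET. A distant mutation can raise GFP's baseline enough that real quenching merely returns it to the wild-type donor's value. Flexible linkers and healthy signaling do not rule this out, and its frequency is unknown.

Transfect mutant-GFP alone alongside the mutant pair, and image both identically that day. With amplitude-weighted lifetimes, calculate E = 1 − τ(mutant pair)/τ(mutant alone). Do likewise for wild type, then compare efficiencies at similar expression. Even a real reduction can leave dimers intact.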